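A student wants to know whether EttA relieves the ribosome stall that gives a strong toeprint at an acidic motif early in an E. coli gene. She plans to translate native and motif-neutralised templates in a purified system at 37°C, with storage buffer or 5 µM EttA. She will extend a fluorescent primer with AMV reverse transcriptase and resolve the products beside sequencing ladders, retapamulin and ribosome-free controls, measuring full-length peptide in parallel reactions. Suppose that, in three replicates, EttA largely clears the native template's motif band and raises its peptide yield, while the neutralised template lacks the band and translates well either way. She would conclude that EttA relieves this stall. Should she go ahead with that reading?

A toeprint reports how many ribosomes occupy a site, which depends on how fast they arrive and how long they stay. The band could therefore fade because EttA shortens the pause or because fewer ribosomes reach it, and we need to separate those possibilities.

A purified system holds roughly 1 to 2 µM ribosomes, so 5 µM EttA is a modest excess that could engage most of them. EttA also consumes ATP and can hold back early elongation when ADP accumulates. At a rough ten to thirty turnovers a minute, it would use a few millimolar ATP in half an hour, against a regeneration reserve usually in the tens of millimolar. More decisively, exhausted energy or trapping at the start codon should lower peptide output. Here the native yield rises and the neutralised template still translates well.

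Could EttA simply remove stalled ribosomes, or could the preparation degrade the RNA or inhibit reverse transcriptase? Each might erase the band, but none readily explains more full-length peptide in parallel reactions that involve no primer extension. A general boost to initiation fits poorly too, since sending more ribosomes into an unchanged bottleneck should maintain or strengthen the band.

We should also ask whether the band marks an elongating ribosome at all. The ribosome-free control exposes stops caused by RNA structure, retapamulin shows whether the band requires departure from the start codon, and the ladders place it at the expected distance, roughly 16 nucleotides downstream of the P-site codon. Its absence from the neutralised template ties it to the motif.

Lower occupancy together with higher output is what we expect from faster passage through the stall, and the risk of a misleading result looks low. I am fairly confident she should go ahead with her reading that EttA relieves this stall in the purified system.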